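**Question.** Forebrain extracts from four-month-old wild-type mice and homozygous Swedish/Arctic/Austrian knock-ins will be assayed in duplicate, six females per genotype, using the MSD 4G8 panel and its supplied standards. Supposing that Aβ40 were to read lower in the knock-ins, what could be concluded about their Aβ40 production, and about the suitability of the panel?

**Model answer.** The groups being compared make different versions of the analyte, and one difference lies where the detector attaches. In any such comparison, signal reflects recognition as well as abundance, and one reading cannot separate them.

Only the knock-ins carry the Arctic change in the 4G8 epitope. Their lower value might reflect altered cleavage, poorer binding or both, so attributing it all to production could invent or exaggerate a deficit.

Nor would it follow that 6E10 detects more. What little evidence exists makes 4G8 the more sensitive panel in these young knock-ins, for no established reason, and it also recognizes the controls' mouse Aβ. The mutation casts doubt on the concentrations without ranking the kits. Retain 4G8, read knock-ins against synthetic Arctic human Aβ40 and controls against synthetic mouse Aβ40, and only then compare the genotypes.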